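What does a negative test exclude? R-loops, where RNA pairs with DNA and displaces a strand, are often counted by their removal with RNase H. Some whose displaced strand folds into a quadruplex survive mild treatment, probably owing to the fold's stability, and go uncounted.

Papillomavirus integration can be detected when a PCR target within the viral genome is broken. A short target stays intact if the break falls elsewhere, and the virus is called unintegrated. The mechanisms differ, but each negative excludes only the forms that the test responds to.

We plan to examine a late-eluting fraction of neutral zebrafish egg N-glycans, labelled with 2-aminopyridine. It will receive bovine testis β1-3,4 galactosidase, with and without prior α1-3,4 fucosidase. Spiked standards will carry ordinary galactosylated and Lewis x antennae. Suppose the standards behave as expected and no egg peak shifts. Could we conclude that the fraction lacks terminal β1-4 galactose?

We would be excluding an entire class after testing our tools on its commonest members, which leaves other members free to hide. The standards resemble digestible R-loops, or breaks inside the PCR target. The egg glycans might resemble neither, and we could declare a galactose-rich fraction empty.

In fact, zebrafish can extend Lewis x with galactose joined β1-4 to galactose. Despite its name, the bovine enzyme does not remove this cap, and the cap protects the fucose as well. So report "resistant, unresolved". Get compositions by LC-MS, and seek an antenna fragment with two hexoses, one N-acetylhexosamine and one fucose by MS/MS. Write "absent" only when composition, structural analysis, or digests validated on capped and fucosylated antennae exclude terminal β1-4 galactose from every peak.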